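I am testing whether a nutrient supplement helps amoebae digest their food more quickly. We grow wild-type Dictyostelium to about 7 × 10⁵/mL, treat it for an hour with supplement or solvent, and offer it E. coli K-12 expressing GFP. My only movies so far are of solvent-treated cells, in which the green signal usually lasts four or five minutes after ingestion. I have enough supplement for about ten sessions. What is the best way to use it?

Save the supplement until you have made the solvent control slower. With digestion already over in a few minutes, a useful treatment could shift the endpoint so little that all ten sessions look negative.

With Klebsiella as prey, amoebae grown to 2–5 × 10⁶/mL take several times longer while still ingesting well. The reason is unknown, and you cannot assume the same for E. coli, so test that first.

1. Assay solvent-treated cells from cultures at 0.7, 2, 3.5 and 5 × 10⁶/mL. Lock in the lowest density at which half the ingested bacteria go dark by roughly 15–20 minutes and the amoebae crawl and feed as usual. If none qualifies, this approach has not transferred, and a negative result on your fast baseline would say little.

2. For each session, start one culture at the chosen density divided by 2 raised to the number of doublings before harvest. Split it just before treatment. This gives both arms the same growth history, so unequal crowding cannot pass for a supplement effect.

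3. After treatment, wash the amoebae and prey with pH 6 phosphate buffer plus 100 mM sorbitol. Provide about three settled bacteria per amoeba.

4. Film both arms twice a minute for two hours, covering five focal planes at 3 µm spacing to keep moving bacteria in view.

5. Follow around 30 bacteria per arm, and repeat with eight independent cultures.

6. Construct Kaplan–Meier curves of time since ingestion, treating tracks that end while still fluorescent as censored. For each culture, divide the solvent curve's area over 0–75 minutes by the supplement curve's area and multiply by 100. Assess across cultures whether this exceeds 100.

7. Make sure that the solvent arm stayed slow, that harvest density does not explain the differences, and that treatment left particle and fluid uptake similar.

A positive answer would establish quicker digestion in densely grown amoebae, leaving the question open for sparse ones.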